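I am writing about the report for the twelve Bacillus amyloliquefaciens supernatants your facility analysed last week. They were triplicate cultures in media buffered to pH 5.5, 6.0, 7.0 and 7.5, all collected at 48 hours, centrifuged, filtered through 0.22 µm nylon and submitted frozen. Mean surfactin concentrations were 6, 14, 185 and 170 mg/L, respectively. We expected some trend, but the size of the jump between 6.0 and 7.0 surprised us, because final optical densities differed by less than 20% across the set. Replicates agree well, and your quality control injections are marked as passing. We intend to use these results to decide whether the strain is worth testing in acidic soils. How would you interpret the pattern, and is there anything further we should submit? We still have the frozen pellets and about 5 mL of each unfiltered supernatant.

The jump may well reflect surfactin lost during sample preparation, so I would not yet conclude that the strain produces poorly in acid. Surfactin becomes much less soluble at around pH 6 and below, where it aggregates and associates with cells. Centrifugation would then carry it into the pellet, and the nylon filter could retain more. Consistent replicates and passing quality control injections cannot exclude either loss. A real reduction is also plausible, since surfactin production is often lower at acidic pH even when growth is similar, and both effects may contribute.

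Did you use MES for the two acidic media? At 100 mM it can suppress surfactin production in B. subtilis, so a change of buffer can look like a pH effect, though your strain may respond differently.

The most useful things to submit are extracts of all twelve pellets. Resuspend each in a small volume of buffer at pH 8, add methanol to about 80%, sonicate and centrifuge, then repeat and pool the extracts. Please also thaw and thoroughly mix the unfiltered supernatants, record their pH, and adjust them to 7.5 to 8 in their original tubes. Dilute an aliquot with an equal volume of methanol, centrifuge and submit it unfiltered. Include the culture and extract volumes so that both fractions can be summed per litre of culture.

As a direct check, first set aside 2 mL of a pH 7.0 supernatant. Adjust half to pH 5.5, leave both halves for a few hours, then centrifuge and filter as before. A sharp fall in the acidified half would show that preparation alone can create this pattern.

If the totals even out, the strain produces well in acid and only your harvest method needs changing. If they remain low, repeat the cultures with a pH 6.5 condition added, extracting whole broth at 24, 48 and 72 hours, since surfactin can accumulate late, and including a surfactin spike to confirm recovery. If you used MES, run pH 6.5 in MES and MOPS separately, tracking pH. Should MES give less, use MOPS alone and test 5.5 and 6.0, where it buffers poorly, in a pH-controlled reactor.

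Even a real reduction would not by itself rule out acidic soils, as the strain grew well at pH 5.5 and broth predicts root behaviour imperfectly. A small pot trial in your target soil would be the better basis for that decision.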